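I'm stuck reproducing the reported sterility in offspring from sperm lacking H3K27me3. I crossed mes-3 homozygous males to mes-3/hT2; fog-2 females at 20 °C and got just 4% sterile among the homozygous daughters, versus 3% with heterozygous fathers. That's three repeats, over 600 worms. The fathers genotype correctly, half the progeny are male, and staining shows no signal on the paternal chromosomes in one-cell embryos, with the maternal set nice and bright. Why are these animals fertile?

My best bet is your fog-2 mothers. This sterility appears to need a sensitized background, with mothers both heterozygous for mes-3 and homozygous for fem-2(ts). Why is unknown, and fog-2 may not substitute. Heterozygous females load MES-3 into the egg, so even homozygous daughters have maternal PRC2 and marked maternal chromosomes, normally enough for fertility. Your staining shows that the sperm really lack the mark, and more repeats won't make 4% versus 3% interesting.

Request mes-3(bn35)/hT2-GFP; fem-2(b245ts) and keep it at 15 °C. Shift L4s to 24 °C and use their GFP-positive daughters as mothers, confirming that they give no self-progeny. Cross to homozygous or heterozygous males raised at 15 °C from the same stock, and rear the offspring at 15 °C. Temperature may matter too, so run your fog-2 crosses alongside with the same temperature history. If only the fem-2 cross gives high sterility with unmarked sperm, it's the background. If both do, it was temperature.

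Meanwhile, DAPI-stain the adult daughters for subtler defects. Don't use the next generation as your readout, since homozygous mes-3 mothers give sterile offspring regardless.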